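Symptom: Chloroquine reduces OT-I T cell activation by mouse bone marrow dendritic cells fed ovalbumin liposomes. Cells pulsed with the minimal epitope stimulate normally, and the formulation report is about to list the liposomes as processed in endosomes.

That report could mistake MHC-I loss for blocked processing. Chloroquine can lower HLA-A2 on human dendritic cells while peptide controls, probably saturated, look normal. Evidence is sparse, so check mouse cells directly.

Stain H-2Kb after identical treatment and divide background-subtracted drug fluorescence by the vehicle value. If it drops, chloroquine cannot establish the route. Use proteasome and cathepsin S inhibitors verified to spare H-2Kb and viability. Assign routes separately with and without LPS given alongside the liposomes, because TLR4 stimulation can introduce proteasome dependence.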